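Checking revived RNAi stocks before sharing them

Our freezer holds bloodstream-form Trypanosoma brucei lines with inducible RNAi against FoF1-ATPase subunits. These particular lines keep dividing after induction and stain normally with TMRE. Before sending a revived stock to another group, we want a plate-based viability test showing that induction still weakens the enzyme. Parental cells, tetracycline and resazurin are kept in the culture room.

1. Induce for about four days so that existing complexes are depleted.
2. Titrate carboxyatractyloside, up to millimolar levels, on induced and uninduced cells. It blocks the ADP/ATP carrier supplying the enzyme, whose spare capacity otherwise hides partial loss.
3. Calculate EC50(uninduced)/EC50(induced). Strong knockdowns can shift tenfold or more, whereas oligomycin's roughly twofold shift is easily lost in noise.
4. Compare with parental ratios and an oligomycin plate, because few lines support this approach.
5. Confirm by blue native immunoblot, since carrier defects could also sensitize cells.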